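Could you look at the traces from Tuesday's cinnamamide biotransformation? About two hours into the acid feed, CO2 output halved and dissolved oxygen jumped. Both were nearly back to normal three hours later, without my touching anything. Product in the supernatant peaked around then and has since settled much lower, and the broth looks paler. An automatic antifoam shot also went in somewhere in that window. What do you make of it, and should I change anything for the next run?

I can't see the traces, but it sounds as though cinnamamide supersaturated, inhibited the cells, then crystallized and let them recover. That also explains the paler broth. Cinnamic acid accumulation is the runner-up, while antifoam alone is unlikely to halve CO2 output for hours.

1. Look for crystals under the microscope and assay whole broth dissolved in methanol. Your missing product is probably in the pellet, so keep it.
2. If the yield is good, keep the recipe and accept a dip that recovers by itself. Seeding can flatten the peak without preventing the dip, and may make the solid harder to filter, so only try it against an unseeded control.
3. Next run, sample acid and amide every 30 minutes, and check the pH trace. If acid keeps building up or the dip persists, halve the early feed rate.

If whole-broth product has also fallen, check for hydrolysis back to the acid.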